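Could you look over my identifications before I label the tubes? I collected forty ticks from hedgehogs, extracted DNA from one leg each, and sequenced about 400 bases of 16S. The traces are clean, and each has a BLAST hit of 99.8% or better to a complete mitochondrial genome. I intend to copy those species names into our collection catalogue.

Check those genomes first, because a perfect match to a mislabelled record gives the wrong name, however long the record is. List the ticks plausible on local hedgehogs and obtain several independently identified 16S references for each, sequencing vouchers to fill gaps. An unrepresented species cannot appear as a rival hit. Cut the genomes down to your amplicon, align everything, and build a bootstrapped maximum-likelihood tree. Trust a hit only if that region clusters with verified members of its named species. Otherwise, catalogue your tick provisionally and retain it for further examination.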